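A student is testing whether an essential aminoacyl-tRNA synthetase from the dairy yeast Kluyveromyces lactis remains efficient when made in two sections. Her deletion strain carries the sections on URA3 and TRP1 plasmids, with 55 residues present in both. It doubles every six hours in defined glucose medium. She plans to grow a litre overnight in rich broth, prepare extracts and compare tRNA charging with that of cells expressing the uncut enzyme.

Question 1. Why is rich broth unsafe when both sections are essential?

Answer. Only enzyme activity is essential. Recombination within the repeated sequence could regenerate the uncut gene and free cells from one plasmid. Such cells may spread enough in one night to inflate the charging rate.

Question 2. How should she grow the cells instead?

Answer. Above all, she should withhold uracil and tryptophan throughout, from plate to final litre, which selects against cells missing either marker. She can use 0.67% yeast nitrogen base, 2% glucose and dropout supplements at 30°C. Time equals doubling time × log2(target OD/starting OD), so 0.1 to 0.8 takes eighteen hours. She should harvest in log phase and grow her uncut control, bearing both markers, the same way.

Question 3. Does this guarantee a clean result?

Answer. No, because recombinants might retain both markers, and the supporting evidence is slight and comes from baker's yeast. She must immunoblot each extract beside the control with antibodies recognising both sections, and discard any containing uncut enzyme. Surprisingly quick growth is an early warning.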